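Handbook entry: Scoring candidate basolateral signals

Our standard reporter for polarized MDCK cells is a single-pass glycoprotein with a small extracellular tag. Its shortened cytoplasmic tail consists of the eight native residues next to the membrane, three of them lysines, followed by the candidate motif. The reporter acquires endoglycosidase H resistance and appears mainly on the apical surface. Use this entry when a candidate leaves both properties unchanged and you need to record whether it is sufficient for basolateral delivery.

A negative result can mislead when truncation strips the basic residues from a helix's cytoplasmic edge and strands the protein in the endoplasmic reticulum. This reporter retains those lysines and is exported, so score it normally. No extra junction constructs are needed.

1. Confirm that the monolayer is tight, because incomplete polarization blurs sorting differences.
2. Run the candidate beside the empty reporter and a version carrying a known basolateral signal. These establish the baseline and show that the reporter can be redirected.
3. Stain the tag from both sides without permeabilizing, so that internal protein does not count as delivered.
4. Subtract background and divide basolateral signal by the sum of apical and basolateral signal. Compare cells with similar expression, since overloading can saturate sorting.
5. Average within each independent culture, because neighboring cells are not independent replicates.
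6. If the candidate matches the empty reporter while the positive control shifts, record it as insufficient for basolateral delivery in this reporter. That wording leaves room for a role in its native protein.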